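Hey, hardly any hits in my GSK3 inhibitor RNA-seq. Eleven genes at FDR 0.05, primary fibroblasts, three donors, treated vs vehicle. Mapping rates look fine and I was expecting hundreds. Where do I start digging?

Start with whether donor is in your model. Donor differences often swamp treatment in primary fibroblasts, so use ~ donor + treatment in DESeq2 or edgeR, with raw counts.

Next, look at a PCA. Clustering by donor is normal, but treatment should shift each pair the same way. One reversed pair suggests a label swap, which can wipe out your hits, so check it against your records.

Then plot AXIN2, NKD1 and LEF1 per donor. If they barely move, suspect dose, timing or compound, and pilot by AXIN2 qPCR at 6 and 24 hours, with 3 to 5 µM CHIR99021 as a positive control.

If they rise consistently, you're probably underpowered. Check for roughly 20 million assigned reads per sample, run GSEA on the full ranked list, and consider adding donors.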